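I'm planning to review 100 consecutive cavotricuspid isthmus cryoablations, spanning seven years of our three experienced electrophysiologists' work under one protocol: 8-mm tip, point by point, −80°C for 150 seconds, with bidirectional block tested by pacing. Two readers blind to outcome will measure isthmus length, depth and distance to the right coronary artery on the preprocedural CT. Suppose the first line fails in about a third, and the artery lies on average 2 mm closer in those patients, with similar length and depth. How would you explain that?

Most likely the artery is warming the tissue you're trying to freeze. Blood at 37°C continually delivers heat, and the tip's −80°C applies only at the tip, with temperature rising steeply over a few millimetres. A closer artery can keep the deepest fibres above lethal temperature, and one surviving bundle is enough to prevent bidirectional block. Since cryolesions are only several millimetres deep, 2 mm is a meaningful difference.

Similar length and depth make a longer or more pouched isthmus an unlikely explanation. I did wonder about differences between operators, or improvement over seven years, but to create this association, patients with closer arteries would have to cluster with one operator or period. There's little reason for that in consecutive cases under one protocol, and blind CT readings keep the outcome from influencing the measurements.

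The mechanism would be an inference from an association, but it fits well, and I'd expect the residual gaps to lie where the artery runs closest to the line.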